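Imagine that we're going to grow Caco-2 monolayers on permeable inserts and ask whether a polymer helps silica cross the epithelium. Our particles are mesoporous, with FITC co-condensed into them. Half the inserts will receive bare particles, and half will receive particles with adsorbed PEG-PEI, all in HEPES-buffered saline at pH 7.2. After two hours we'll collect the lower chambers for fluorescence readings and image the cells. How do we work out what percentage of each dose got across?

You may be tempted to make one curve from the bare particles, since both formulations started with the same dye. You may even predict that the coated ones will be a little brighter, with their positive surface raising the local pH. In fact, in HEPES at pH 7.2, they are something like 5 to 20 times dimmer. With an error of that size, a coating that improved transport could appear to block it.

So begin by seeing how bright your materials are. Put each at 1 mg/ml in 25 mM HEPES, pH 7.2, excite at 488 nm, and note the height of the emission peak.

Now comes the part I most want you to remember. Each formulation is measured against itself. Take the very suspension you dosed with and serially dilute it in the medium used in the lower chamber. You do not need to know why coating lowers the signal for those standards to account for it.

To nine volumes of every sample, standard and blank, add one volume of 10 M sodium hydroxide, making it 1 M. Rock them overnight to dissolve the silica. Can you now drop one curve? No, because we lack evidence that dissolution puts the two on an equal footing. Read them all together, with excitation at 490 nm and emission at 520 nm. Subtract the blank and divide by the appropriate slope. Multiply that concentration by the chamber volume, divide by the dose, and multiply by a hundred. Any dye that leaked and crossed alone is counted too, so call the result particle equivalents.

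What about the images? Coated particles remain visible in cells and can even give more signal than bare ones there. Brightness in buffer cannot convert those intensities into uptake. Describe the images qualitatively, and compare transport using the percentages from your two separate curves.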